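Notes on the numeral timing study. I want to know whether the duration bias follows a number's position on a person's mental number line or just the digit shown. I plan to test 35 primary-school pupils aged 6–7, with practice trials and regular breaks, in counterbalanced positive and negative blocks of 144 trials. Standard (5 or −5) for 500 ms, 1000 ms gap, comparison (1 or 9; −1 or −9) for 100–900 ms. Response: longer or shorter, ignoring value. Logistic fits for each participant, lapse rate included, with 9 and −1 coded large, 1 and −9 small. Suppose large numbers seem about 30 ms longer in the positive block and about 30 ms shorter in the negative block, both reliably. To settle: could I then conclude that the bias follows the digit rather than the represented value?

With your coding, the supposed result means that 9 seems longer than 1 and that −9 seems longer than −1. In someone who represents −9 as less than −1, this would separate the two accounts, because represented value predicts that −1 seems longer while the digit predicts that −9 does. The inference therefore depends on your participants actually ordering negative numbers that way.

Most children aged 6–7 have not been taught negative numbers. Some will have met them on thermometers or in lifts, but many will ignore the minus sign, read it as an instruction to subtract, or take −9 to be more than −1. For such a child, −9 sits at or near the position of 9 on the mental number line. A bias that faithfully followed represented value would then make −9 seem longer, and your coding would record this as large numbers seeming shorter.

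A few confused pupils would only dilute the effect, but at this age they are likely to be the majority. If they simply ignored the sign, you would expect about 30 ms in one direction in the positive block and 30 ms in the other in the negative block, exactly as you suppose. Practice on the timing task will not teach the ordering, and fitting a lapse rate cannot correct a consistent misreading.

So no, you could not conclude that the bias follows the digit rather than the represented value, because both accounts predict this result in these children. You could say that numerals containing 9 seem longer than those containing 1, regardless of sign. To separate the accounts, test adults or older pupils fluent with negatives, and confirm afterwards, with comparison and number-line placement tasks, that each puts −9 below −1. Occasional trials requiring the signed value would also help to ensure that they process the sign during the timing task.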